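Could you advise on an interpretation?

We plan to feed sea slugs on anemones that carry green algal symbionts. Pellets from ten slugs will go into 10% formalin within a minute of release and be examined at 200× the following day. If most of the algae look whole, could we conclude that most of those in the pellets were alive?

Reply:

Most people would worry about cells dying before preservation, but your one-minute interval leaves little room for that.

I would look instead at your reliance on appearance after a killing step. Harsh processing often spares a particular signal that everyone assumes is gone. In RNA biochemistry, the detergent Empigen is expected to strip away indirect protein associations, yet one complex locks around spliced RNA and stays on. Your fixative might similarly spare a live/dead distinction, though not by that mechanism. Whole-looking algae can be dead, so your conclusion would probably be too generous.

The brown symbionts of corals reportedly still exclude trypan blue when fixed alive in 10% formalin, whereas those already dead turn blue. Your green algae are only distantly related, so this needs testing. Take fresh symbionts from an anemone, heat-kill half, and fix both lots overnight. Stain them, and a known mixture, in 0.16% trypan blue for five minutes. If only the killed cells stain and the mixture reads correctly, score your pellets that way. If not, claim intactness only.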